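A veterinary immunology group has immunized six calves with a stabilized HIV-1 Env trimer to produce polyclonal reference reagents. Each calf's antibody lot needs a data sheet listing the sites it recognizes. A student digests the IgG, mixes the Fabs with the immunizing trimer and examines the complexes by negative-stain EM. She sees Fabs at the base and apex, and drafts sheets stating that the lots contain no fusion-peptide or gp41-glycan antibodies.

**Question 1. Do the images justify her statement?**

They do not. Although the elicited antibodies should recognize the immunogen, a map made with it can leave some out, particularly at conserved gp41 sites. This can happen even when all the animals agree. A related trimer may reveal them, perhaps because dominant strain-specific Fabs no longer bind or because fewer trimers disassemble. These mechanisms are unproven.

**Question 2. What should she do at the bench?**

She should map all six lots on two trimers, the immunogen and a stable, native-like relative the calves have never encountered. The relative should retain the sites of interest and bind their sera in ELISA. Around 85% amino acid similarity is a starting point, with no known optimum.

She divides each Fab preparation and makes a separate complex with each probe, using 15 µg trimer and 0.5–1 mg Fab overnight, followed by size exclusion. She holds conditions constant, collects comparable numbers of particles, and scores epitopes and disassembly for every calf on each probe. Any lot that neutralizes another strain should also be mapped on that strain's trimer, with assignments tested using mutant pseudoviruses.

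**Question 3. What belongs on the sheets, and how can she check it?**

Each sheet should give the union of that calf's maps as its minimum repertoire. An apex response seen only on the immunogen counts, as does a fusion-peptide response seen only on the relative. Lots should be compared probe by probe and on the union, since a contrast on one trimer may reflect only visibility. Remaining sites are labeled "not detected with these probes."

Support for the approach is limited, and the gain in cattle is uncertain. She can repeat the immunogen complexes to see whether resampling alone adds sites, and verify important negatives with competition or epitope-mutant binding assays. If the relative adds epitopes, another probe is worth considering.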